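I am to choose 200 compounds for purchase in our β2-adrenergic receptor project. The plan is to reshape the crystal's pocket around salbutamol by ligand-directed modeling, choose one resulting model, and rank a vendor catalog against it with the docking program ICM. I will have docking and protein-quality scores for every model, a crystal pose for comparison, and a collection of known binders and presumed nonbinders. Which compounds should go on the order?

I should choose the model by how well it retrieves known binders, trying several kinds of pose, before ranking the catalog. Taking the closest match to the crystal could waste the order. With this receptor, refinement method and program, some crystal-like models screen worse than the starting structure, while some with other poses screen better.

I'll normalize both scores, weight them equally and retain 25 complexes. For each, I'll list hydrophobic, aromatic, ionic and hydrogen-bond contacts by residue. Then I'll cluster on the distance 1 − (shared contacts / contacts in either complex), cutting near 0.6. Every cluster's highest scorer, including loners, gets screened alongside the crystal, with the best of three dockings kept per compound. That beats relying on scores alone.

Whether it also beats filtering by pose is unsettled, so I'll compare the crystal, a few crystal-like models and equally many dissimilar representatives. Half my binders and nonbinders will select each group's winner, and the rest will judge them, with bootstrap resampling for noise. If the crystal wins, it ranks the catalog. Otherwise, I'll order from the crystal-like winner's ranking unless a dissimilar model beats it beyond noise.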